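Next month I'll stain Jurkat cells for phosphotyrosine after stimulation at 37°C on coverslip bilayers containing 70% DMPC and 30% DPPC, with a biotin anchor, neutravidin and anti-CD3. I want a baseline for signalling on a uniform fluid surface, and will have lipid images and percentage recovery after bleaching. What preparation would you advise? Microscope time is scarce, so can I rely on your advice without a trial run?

Use a composition well inside 80–100% DMPC. You can rely on that as a way to obtain freely mobile neutravidin at 37°C. You also need no pilot to know that full recovery is an insufficient test: your present mixture recovers completely, yet gives about 15% slower diffusion and weaker Jurkat phosphotyrosine than fully fluid bilayers.

Saying that your own preparation matches a fluid surface does take a measurement. Make it alongside DMPC, with identical glass and anchor fraction, and confirm similar loading of labelled neutravidin. Bleach replicates at 37°C and compare diffusion coefficients as well as mobile fractions.

Uniformity cannot be taken on trust. Your present mixture looks smooth on a wafer until neutravidin is added, when unidentified nanoscale features appear. That rests on little imaging, and whether it extends to glass or higher DMPC contents is unknown. You would need atomic force microscopy before and after coupling.

With time short, change the composition, run the bleaching comparison, and claim only comparable mobility if both measures match within replicate scatter.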